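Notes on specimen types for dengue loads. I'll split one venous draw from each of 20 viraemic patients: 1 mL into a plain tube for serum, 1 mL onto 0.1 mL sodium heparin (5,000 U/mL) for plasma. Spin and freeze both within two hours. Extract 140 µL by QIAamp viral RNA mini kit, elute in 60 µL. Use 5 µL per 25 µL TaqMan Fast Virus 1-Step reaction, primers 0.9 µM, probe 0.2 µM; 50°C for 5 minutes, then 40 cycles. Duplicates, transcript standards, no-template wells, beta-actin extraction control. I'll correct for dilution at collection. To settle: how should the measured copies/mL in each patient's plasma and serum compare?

Expect plasma to read lower than its paired serum, possibly by orders of magnitude, with some low-titre samples turning negative. The true concentrations should be similar, so the gap would reflect inhibition by heparin.

Ordinary blood inhibitors are mostly removed by the column, but heparin is a polyanion that can co-purify with RNA on silica and inhibits both reverse transcriptase and Taq. The dose here is also very high. Adding 500 U to 1 mL of blood gives roughly 750 U/mL in the plasma, some 25 to 30 times the level from a standard heparin tube. Each extraction therefore receives about 100 U, and even 1% carryover puts roughly 0.1 U in a reaction, enough to inhibit many PCRs. Fast Virus mix tolerates some heparin, but cannot be relied on at this dose. The size of the loss will depend on carryover.

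Serum contains no added heparin, so the bias falls on one side of every pair. Neither the dilution correction nor clean transcript standards will remove it. Beta-actin may be delayed too, but its natural level differs between serum and plasma, making it a poor gauge.

Collect the plasma into EDTA instead. If heparin samples must be used, treat the eluates with heparinase I, then confirm recovery with a fixed RNA spike and a tenfold dilution, which should add about 3.3 cycles once inhibition is gone.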